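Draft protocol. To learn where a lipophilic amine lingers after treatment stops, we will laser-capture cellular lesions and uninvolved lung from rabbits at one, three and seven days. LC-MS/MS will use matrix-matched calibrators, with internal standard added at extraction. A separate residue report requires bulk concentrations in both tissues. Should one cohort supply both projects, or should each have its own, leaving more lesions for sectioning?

Comments. The regional comparison depends on preparation that no standard experiences. Such preparation can take an unseen toll, heavier in one material than another, which shows up when the same material is measured by a second route.

Here, captured lesions may yield a smaller share of their drug than lung does, possibly through instability or incomplete release. Lung could then be mistaken for the main reservoir. Separate cohorts would mix that bias with differences between animals.

Use one cohort, because laser capture can invert a tissue ranking despite good calibration, and same-animal homogenates supply the anchor.

1. At every time point, split each rabbit's lung and trimmed lesions between capture and homogenization.
2. Estimate each tissue's recovery from its paired ratios of captured to homogenate concentration.
3. Divide captured values by that recovery.
4. Plot both methods against time, and reconsider a constant factor if systematic disagreement remains.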